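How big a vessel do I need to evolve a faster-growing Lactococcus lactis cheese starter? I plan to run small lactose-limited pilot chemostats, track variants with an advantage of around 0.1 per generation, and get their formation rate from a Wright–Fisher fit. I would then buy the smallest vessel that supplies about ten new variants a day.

You risk buying too small. In chemostat simulations at that advantage, Wright–Fisher recovers fitness but inflates formation rates three- to fivefold, although your factor may differ. Whether timing errors or start-up growth are to blame, modelling the chemostat explicitly removes the excess in simulation.

Simulate lactose supply and consumption, Monod growth, and Poisson divisions, washouts and mutations for the ancestor, your variant and other beneficial mutants. Fit that to the pilots by simulation-based inference. With the resulting rate per division, choose volume = 10/(rate × cell density × daily dilution rate).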